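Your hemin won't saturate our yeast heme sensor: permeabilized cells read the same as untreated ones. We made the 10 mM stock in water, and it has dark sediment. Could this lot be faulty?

The water is a much likelier cause than the lot. Hemin is almost insoluble at neutral pH, so the sediment is probably most of your hemin, and very little reached the cells.

Discard that stock and make a fresh one at 10 mM (6.5 mg/mL) in DMSO or 0.1 M NaOH, protected from light. Use NaOH stocks the same day. A brief spin should leave no pellet, which is worth checking because the solution is too dark to judge by eye. To verify the concentration, dilute 1:1,000 in 0.1 M NaOH and expect an absorbance near 0.58 at 385 nm in a 1 cm cuvette.

For saturation, start with 50 µM hemin, 100 µg/mL digitonin and 1 mM fresh ascorbate in PBS for 30 minutes at 30 °C. Wash before reading, since free hemin absorbs light, and include a solvent control.

If the ratio still doesn't move:

- Check permeabilization with propidium iodide on a separate aliquot. If few cells stain, use fresh digitonin and log-phase cells.
- Consider whether the sensor is already full, as high-affinity HS1 nearly is in BY4741 and other strains with defective HAP1 (less likely in W303, whose functional Hap1 keeps free heme lower). If it is full, growth with 0.5 mM succinylacetone should raise the green/red ratio.

If the powder won't dissolve in either solvent, or the absorbance is well below that value, send us the lot number and your reading so we can investigate.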